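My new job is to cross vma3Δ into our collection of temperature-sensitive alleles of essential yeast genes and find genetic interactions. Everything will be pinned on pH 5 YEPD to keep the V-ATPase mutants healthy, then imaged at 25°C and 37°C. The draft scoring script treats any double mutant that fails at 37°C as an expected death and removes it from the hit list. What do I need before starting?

That filter assumes that each single mutant dies at 37°C on these plates. But pH 5 medium lets glc7-12 and rsp5-1 grow at that temperature, while either combined with vma2Δ barely grows. The script would throw away exactly that kind of interaction. Other alleles in our collection might be rescued too, so each needs its own baseline.

I'll spot ten-fold dilutions of the single mutants and wild type on unbuffered YEPD and our screening medium, allowing at least three days at 25°C and 37°C. Alleles that grow at 37°C only with buffer are suppressed, which usefully leaves room to see a further defect. Those that still die are uninformative at that temperature.

In the screen, each double mutant must share a plate with its temperature-sensitive parent, vma3Δ and wild type. I'll retest hits using independent spores isolated at 25°C, and assay protein function directly wherever my interpretation requires inactivation.

I'm deleting the filter and scoring every double mutant against the observed growth of both parents.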